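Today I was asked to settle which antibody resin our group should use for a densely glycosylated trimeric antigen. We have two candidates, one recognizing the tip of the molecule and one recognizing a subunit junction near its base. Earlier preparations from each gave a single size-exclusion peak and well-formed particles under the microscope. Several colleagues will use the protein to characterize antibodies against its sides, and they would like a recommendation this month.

My priority is to purify one harvest three ways and map binding across the whole surface. I will use both candidates and a less selective reference, followed by identical size exclusion.

Choosing on appearance would miss the fact that each resin picks out intact molecules with their own glycosylation throughout. Side epitopes can therefore differ between equally well-folded preparations. For HIV-1 Env, apex selection with PGT145 can cost CD4-site and V3-glycan binding, but evidence from one genotype cannot predict my antigen's behavior.

I will note recoveries first, since poor recovery suggests selection and nearly complete recovery leaves little room for it. Next comes surface plasmon resonance against every major epitope cluster, with capture matched and no antibody assumed constant. Binding level and off-rate need separate comparisons. Fab titrations will give occupancy as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). I will set any differences beside site-resolved glycan mass spectrometry, then recommend whichever resin retains the epitopes my colleagues study.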